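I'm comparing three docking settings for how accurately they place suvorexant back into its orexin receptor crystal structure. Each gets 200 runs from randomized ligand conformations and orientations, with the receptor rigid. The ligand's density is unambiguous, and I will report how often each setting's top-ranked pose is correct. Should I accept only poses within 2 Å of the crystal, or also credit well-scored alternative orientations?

The common objection to redocking is that the starting coordinates give away the answer, but you randomize them. Your fixed cutoff does resemble a riskier practice, in which unusual candidates are rejected on a stand-in for the quality actually wanted. When refined receptors are chosen for screening, pose is such a stand-in. A flipped ligand can leave the best-performing pocket, probably because it accommodates other actives, so one benchmarks a range of interaction patterns.

That problem needs a gap between the criterion and the goal. Your goal is pose accuracy, and distance from a well-determined experimental pose is its textbook measure. A well-scored flip is exactly the error you are trying to count, and with a rigid receptor it creates no new pocket to lose.

Use the 2 Å cutoff on symmetry-corrected heavy-atom RMSD, count the alternatives as failures, and report each setting's success rate.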